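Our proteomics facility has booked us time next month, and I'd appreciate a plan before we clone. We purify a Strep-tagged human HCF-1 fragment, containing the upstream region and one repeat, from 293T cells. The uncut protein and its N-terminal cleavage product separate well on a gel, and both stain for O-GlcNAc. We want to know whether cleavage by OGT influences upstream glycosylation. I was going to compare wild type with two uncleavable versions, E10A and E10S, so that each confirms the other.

Your glycoform signals will arise from one enzyme visiting two places. OGT binds the upstream region to add sugars, and it docks on the repeat's threonines to cut at glutamate 10. That glutamate also loosens the binding of OGT loaded with UDP-GlcNAc. Replace it and the repeat becomes a tighter, uncuttable site that probably keeps OGT from its upstream work. E10A and E10S share this defect, so they can agree and both mislead you.

1. Build the main control by disabling docking. Retain E10 and introduce T17A, T19A, T21A and T22A together. Upstream recruitment does not need these residues.

2. Get your confirmation from a second construct with the repeat removed. Carry one E10 substitution solely as a comparison for trapping.

3. Before cloning, inspect the predicted tryptic peptides. The serine- and threonine-rich stretch may need added lysines. If so, put them in all constructs, wild type included, and establish that cleavage and total glycosylation are unaffected.

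4. Show that each mutant yields no cleavage product. Then compare OGT binding in buffer containing UDP-GlcNAc. Leaving it out or substituting UDP conceals the E10 mutant's stronger binding.

5. Excise the wild-type precursor and product as separate samples, and submit them with the mutant bands. For one upstream peptide common to all, calculate glycoform fraction = glycoform signal / (unmodified signal + all glycosylated signals).

6. Compare the full distributions. If the docking mutant and deletion look like both wild-type bands, cleavage has little influence. If the E10 mutant alone is low, the substitution is responsible. If the docking mutant and deletion move together, you cannot yet distinguish loss of cutting from loss of recruitment.

Book enough time for independent transfections. The evidence for this decrease rests mainly on one peptide with little replication, so you will need your own variation to judge its size. Tighter binding in a tube also supports trapping in cells without proving it.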